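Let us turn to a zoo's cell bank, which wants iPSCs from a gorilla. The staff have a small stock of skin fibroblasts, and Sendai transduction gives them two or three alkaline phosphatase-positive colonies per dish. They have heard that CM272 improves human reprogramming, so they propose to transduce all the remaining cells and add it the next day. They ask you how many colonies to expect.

Your answer has to include zero. You may be tempted to say that, at worst, the drug does little and they need more dishes. But think about what each component does. CM272 helps reprogramming factors bind chromatin, which can roughly triple human yields with lentivirus without raising transgene expression. It also switches on the fibroblast's interferon response genes. Sendai delivers factors only by continually replicating its RNA, exactly the activity those genes oppose. Lose the vector and the drug has nothing to assist, in one dish or fifty.

So tell them to keep Sendai and leave out the drug, or to try the drug after episomal transfection. Pretreating and washing out is an untested escape.

Now, the evidence in human cells is slim, the mechanism is unproven, and extending it to gorillas is a precaution. They can check by measuring OAS1, MX1 and MX2 after treatment, then comparing three treated wells with three vehicle wells. Vector RNA falling in healthy cells during week one would suggest restriction. Meanwhile, they should plan the bank on untreated yields.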